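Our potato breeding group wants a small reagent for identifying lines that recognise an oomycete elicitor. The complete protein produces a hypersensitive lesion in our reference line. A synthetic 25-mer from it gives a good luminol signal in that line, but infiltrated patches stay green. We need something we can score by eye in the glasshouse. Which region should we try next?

Retest those same 25 residues fused behind His-tagged maltose-binding protein (MBP), purified with the carrier attached. A free peptide may trigger reactive oxygen without a lesion even though its fusion kills, so moving on could discard the right region. Infiltrate well above the complete protein's half-maximal dose, often at 1 µM, beside equimolar free peptide, full-length fusion and identically purified MBP. Score days two to five in three experiments. This behaviour is known from one fungal family, so let that comparison decide. If only fusions kill, screen with the carrier on.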